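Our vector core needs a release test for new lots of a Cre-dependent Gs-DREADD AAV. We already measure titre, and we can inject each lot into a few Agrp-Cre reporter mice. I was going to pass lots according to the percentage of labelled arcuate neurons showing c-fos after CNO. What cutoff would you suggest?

**Best answer:** Any c-fos cutoff could reject good lots. Gs signalling in AgRP neurons can increase phosphorylated CREB (pCREB) and feeding without the c-fos response familiar from Gq receptors. Base release on the percentage of reporter cells positive for pCREB in each fed mouse, two hours after 1 mg/kg intraperitoneal CNO, relative to saline. Use a trusted lot to estimate that difference, Δ, and the between-mouse standard deviation, σ, then test about 16(σ/Δ)² + 1 mice per group. The evidence is narrow, so try both stains with your construct first.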